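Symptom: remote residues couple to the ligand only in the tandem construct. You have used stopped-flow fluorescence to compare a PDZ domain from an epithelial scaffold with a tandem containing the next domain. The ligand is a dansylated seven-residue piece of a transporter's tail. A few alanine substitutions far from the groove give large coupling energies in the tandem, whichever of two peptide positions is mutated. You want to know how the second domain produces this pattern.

Possible cause: The pattern may be particular to the complex with this dansylated fragment. Large distal couplings can fade when more of the tail is present, bringing tandem and single-domain maps closer together. Your two peptide positions share one length and one label, so their agreement cannot exclude this.

Remedy: Obtain a peptide containing about sixteen residues of the natural tail, plus its matching mutant. Rerun the cycles on both the single domain and the tandem. At minimum, include every residue you hope to explain and several with almost no coupling. Do not stop on finding that the long and short peptides bind equally well, because couplings can change while affinity holds steady.

Analysis: Check whether the number of kinetic phases changes with peptide or construct. If two conformations appear, pair kon and koff from the same one to get Kd = koff/kon, and say which you chose.

Each coupling is RT ln[(Kp × Kl)/(Kw × Kpl)], where the dissociation constants refer to mutant PDZ (p), mutant peptide (l), neither mutated (w) and both mutated (pl). Specify that negative values mean a greater than additive loss of binding.

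For each peptide, tabulate tandem minus single-domain coupling with propagated errors, and repeat several cycles in full. With standard deviations around 0.1 kcal/mol, distrust gaps below roughly 0.2–0.3 kcal/mol.

Interpretation: A gap found at both lengths supports a role for the second domain with those ligands. Report a gap found at one length as belonging to that complex. If you cannot test another length, restrict the conclusion to the dansylated seven-residue peptide and leave out claims that particular residues are rewired.

Cautions: A lost coupling is not proof of an artifact. The dansyl group also moved, so relocate it or run competition with unlabeled peptides of both lengths to separate the causes. Length effects have been little tested, and yours may differ in size or direction.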